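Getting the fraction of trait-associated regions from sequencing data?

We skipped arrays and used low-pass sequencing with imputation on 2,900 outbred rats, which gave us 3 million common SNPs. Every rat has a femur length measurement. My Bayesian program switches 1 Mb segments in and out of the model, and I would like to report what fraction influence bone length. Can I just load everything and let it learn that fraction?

**Best answer:** The fraction of segments containing causal loci stays the same however densely you genotype. So learn it from roughly 50,000 evenly spread SNPs, using a single effect variance, then lock in that posterior mean for your sequence run.

Loading everything gives you about a thousand SNPs per rat, which can make nearly all segments look active. Per-segment variances won't rescue you, because the estimate then sticks near its initial value.

Support comes only from simulation, so test recovery of known fractions on your own genotypes. If that fails, thin further or report several assumed values.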